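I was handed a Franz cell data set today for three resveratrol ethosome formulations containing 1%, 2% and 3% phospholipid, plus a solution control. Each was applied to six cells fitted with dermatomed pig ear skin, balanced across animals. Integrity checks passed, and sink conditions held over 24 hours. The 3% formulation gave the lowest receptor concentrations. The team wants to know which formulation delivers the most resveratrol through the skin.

These numbers arise as drug leaves the formulation, enters the skin, diffuses across it and accumulates in the receptor. Each curve therefore reflects the formulation and the barrier acting together.

Would that mislead me? It could if I were ranking release through a synthetic filter, which is supposed to be inert. Lipid-rich vesicles may stick to a filter and look falsely slow, and I would then want rate, lag and retention for all formulations on a second material. But these cells held skin, and passage through skin is the question. Whatever the ethosomes do at that barrier belongs in the answer, so I have no filter to qualify.

I will do the ordinary permeation analysis. I will correct cumulative amounts for sampling, divide by area and plot them against time. The steady-state slope gives flux, and its intercept on the time axis gives lag. Then I will compare fluxes and 24-hour totals, allowing for the animal each piece came from. If the 3% formulation is lower beyond scatter, I will report that it delivers least through pig skin.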